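Two branches on a cut Arabidopsis stem can finish nearly equal in length after a very unequal contest. In some lines of this plant, one holds the other back, then stops growing for unknown reasons, and the loser catches up. A botanist who measures only at the end sees little competition. Any process that makes up lost ground can hide its history this way.

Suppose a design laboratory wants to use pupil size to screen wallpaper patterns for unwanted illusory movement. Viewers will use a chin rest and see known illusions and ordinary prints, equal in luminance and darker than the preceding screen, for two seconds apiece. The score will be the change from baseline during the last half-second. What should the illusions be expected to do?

This score, too, inspects only the finish, allowing an early gap time to narrow. The pupil viewing an illusion resembles the delayed branch, though the biology is unrelated. Responses to different kinds of image can part company after just 350–500 ms, with illusions causing a constriction that begins to lift at about a second. The designers may thus see unremarkable dilation and conclude that illusions never shrink the pupil.

They should keep the opening second, often dismissed as light reflex, and average over the whole viewing. They should also fit a line from roughly 400 to 650 ms, where a downward slope would expose the dip. Because contrast or fine detail might produce it too, each illusion needs a closely matched print that looks still, along with viewers' motion ratings collected afterwards, before the dip is used as a sign of perceived movement.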